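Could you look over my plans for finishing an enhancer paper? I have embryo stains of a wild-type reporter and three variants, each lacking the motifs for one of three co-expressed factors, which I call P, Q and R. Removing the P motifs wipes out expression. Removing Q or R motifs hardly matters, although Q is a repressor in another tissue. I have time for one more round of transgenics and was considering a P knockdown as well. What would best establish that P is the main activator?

Spend that round on a reporter lacking both P and Q motifs, and see whether expression returns. Build the P/R double alongside it. The P motifs may serve to stop Q from repressing, in which case Q's motifs would look dispensable until P's were gone. A knockdown cannot settle this, because losing an activator and losing a repressor's blocker both reduce expression.

Stain wild type, singles and doubles together, expressing each domain's signal relative to a co-stained reference. Then work out what removing Q motifs does in each background: Q mutant minus wild type, and P/Q double minus P mutant. Repeat for R.

Little change or a small drop in the first comparison, with a clear gain in the second, means the P motifs counter repression. Gains in both suggest conventional repression opposing activation. If both doubles stay dark, call P a plausible activator, allowing for repressors you haven't tested.

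Before ordering, check that your substitutions spare overlapping sites. Until the doubles are scored, leave all three roles open in the manuscript.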